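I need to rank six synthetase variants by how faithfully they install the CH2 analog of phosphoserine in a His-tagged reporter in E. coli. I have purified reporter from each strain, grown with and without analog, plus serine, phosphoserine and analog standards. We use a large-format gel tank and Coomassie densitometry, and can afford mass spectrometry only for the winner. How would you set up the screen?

The usual approach is to run a Phos-tag gel until serine and phosphoserine are well apart, then look between them, as the phosphonate's pKa suggests. That could cost you your best variant. The analog can trail far behind both forms, and prolonged running can spread its band into the background stain.

Calibrate your tank with the standards first, since this pattern is not established across proteins or apparatus. The reference conditions are an 8% gel at 25 mA for 100–120 minutes, which your larger format may need adjusted. Choose the earliest stop that yields a sharp, isolated analog band, leaving serine and phosphoserine unresolved. Do not keep going just because there is gel left.

Run each pair of samples with standards under those conditions and stain the complete resolving gel. Rank variants by upper / (upper + lower), counting only an upper band that matches the analog standard and requires supplementation. Yield alone can reward misincorporation.

Verify that the winner gives one band on ordinary SDS-PAGE, then search its tandem spectra for analog, phosphoserine, serine and glutamine.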